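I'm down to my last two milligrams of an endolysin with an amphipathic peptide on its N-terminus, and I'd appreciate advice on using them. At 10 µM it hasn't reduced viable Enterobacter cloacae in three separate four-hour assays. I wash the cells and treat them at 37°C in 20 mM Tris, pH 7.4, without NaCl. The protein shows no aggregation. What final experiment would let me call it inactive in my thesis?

Most people would raise the dose, but that leaves the buffer unchallenged. Some fusions fail in your conditions yet kill in HEPES or mildly alkaline Tris, and only testing will tell.

Keep 10 µM and compare both buffers at 20 mM, each adjusted to pH 7.4 and 8.0 at 37°C. Plate neutralized samples at 0, 1, 3, 6 and 12 hours alongside matched storage-buffer controls. Where controls remain healthy, calculate log10(control/treated) from the counts. Confirm any tenfold drop in three independent cultures. Otherwise, write "no detectable killing" and specify the conditions.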